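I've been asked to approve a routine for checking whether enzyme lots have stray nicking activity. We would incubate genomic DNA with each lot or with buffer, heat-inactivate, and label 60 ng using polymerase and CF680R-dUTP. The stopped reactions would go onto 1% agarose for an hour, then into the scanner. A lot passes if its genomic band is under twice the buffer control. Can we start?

What am I actually measuring? It is all the fluorescence at one distance from the well, with nothing else to say what produces it. Substances with the same mobility merge, and the expected one gets the credit. I remember this from gasdermin D blots, where two nearly equal fragments can be measured as one although only one matches the pore-forming form.

My candidate for a second substance isn't free nucleotide, which runs far ahead. But CF680R-dUTP brings fluorescent impurities that do keep pace with genomic DNA. Every lane would overstate incorporation. That sounds conservative until I consider that our criterion is a ratio. With true signals of 1 and 2.5 and a background of 1, I'd read 2 and 3.5, and pass a bad lot.

I don't know our actual background, so I won't sign this as written. I'll add a P30 gel-filtration spin column between stopping and loading, for every tube. No-DNA and no-polymerase controls, with the full dose of dye, should be close to blank afterward, or we purify again. I'll measure DNA after the column, since recovery varies, and apply the twofold limit to background-subtracted signal per microgram.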